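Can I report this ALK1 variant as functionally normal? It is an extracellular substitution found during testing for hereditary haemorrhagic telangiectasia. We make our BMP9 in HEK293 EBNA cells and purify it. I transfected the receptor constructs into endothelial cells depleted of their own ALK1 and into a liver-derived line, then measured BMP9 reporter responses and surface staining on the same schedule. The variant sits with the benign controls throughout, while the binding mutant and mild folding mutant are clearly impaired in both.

Rejecting this result at the sight of "HEK293 EBNA" would throw away a sound classification. That line is a concern when it expresses the receptor being judged. It can then make a defective variant signal and reach the surface like wild type, perhaps through unusually effective folding, so a normal result needs confirming elsewhere.

Your production cells only supplied the ligand. The receptor was folded and tested in a disease-relevant host and an unrelated non-production host, and both revealed the mild folding defect in your control.

Go ahead with the ordinary analysis. Adjust the reporter values for transfection efficiency, then compute (variant − empty vector)/(wild type − empty vector) separately for the two cell types. Compare each value with the cutoff from that cell type's benign and pathogenic controls. If both pass, as your description indicates, report the variant as functionally normal for BMP9 signalling and surface expression. Name the hosts in the report so that the clinical team can weigh it with the genetic evidence. You do not need another cell line.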